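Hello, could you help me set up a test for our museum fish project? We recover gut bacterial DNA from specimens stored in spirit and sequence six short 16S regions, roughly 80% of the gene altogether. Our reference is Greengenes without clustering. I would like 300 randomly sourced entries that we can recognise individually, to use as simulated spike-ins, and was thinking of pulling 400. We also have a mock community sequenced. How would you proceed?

I would pull about 950, because 400 is likely to give you only 160 or so. Many Greengenes entries are nearly alike, and any pair differing only where you do not sequence stays inseparable. Your sort of design singles out around four entries in ten, where V4 manages two.

First, confirm that rate, since it is known for just one primer set. Write down how you treat duplicates and ambiguous bases, and run virtual PCR over every reference with up to two mismatches per primer. Cut the products to your reads, excluding primers. Pool references that match throughout, including in which regions fail. The proportion that amplify and remain unpooled is p.

Next, increase N until Np − 2.33√(Np(1−p)) is at least 300, which meets your target 99% of the time. My suggestion assumes a conservative 0.35. Screen your picks against all of Greengenes.

Finally, fit the six regions jointly by maximum likelihood and assess precision and recall on your mock. Expect much shorter candidate lists than one region gives, but report any remaining ties as groups.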